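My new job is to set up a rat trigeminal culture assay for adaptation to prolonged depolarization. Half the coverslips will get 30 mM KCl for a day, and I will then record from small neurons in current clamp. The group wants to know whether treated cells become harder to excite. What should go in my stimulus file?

Stopping at the first step-evoked spike is risky. Small mouse dorsal root ganglion neurons treated this way need more ramp current and fire less to strong steps, usually without a clear shift in step rheobase. Rat trigeminal cells may differ, so I need to check.

Every cell will get 1 s ramps and steps from −60 mV, with spikes counted at one through four times step rheobase. Cells that fire to steps but never to ramps count as results, and I'll report their share. Both waveforms go in the file.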